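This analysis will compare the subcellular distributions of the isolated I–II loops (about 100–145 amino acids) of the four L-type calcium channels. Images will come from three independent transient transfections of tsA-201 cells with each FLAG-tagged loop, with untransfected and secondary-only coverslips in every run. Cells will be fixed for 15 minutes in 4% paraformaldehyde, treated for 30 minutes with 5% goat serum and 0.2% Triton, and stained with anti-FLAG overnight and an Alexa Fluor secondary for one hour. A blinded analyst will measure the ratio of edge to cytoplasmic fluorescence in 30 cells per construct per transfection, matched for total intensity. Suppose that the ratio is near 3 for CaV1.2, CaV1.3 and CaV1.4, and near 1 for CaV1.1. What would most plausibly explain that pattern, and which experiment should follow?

Your ratio reports where accessible FLAG epitope remains after fixation and permeabilisation. A loop with no membrane affinity should give about 1, so a value of 3 needs something to concentrate it at the edge.

The tag or staining could conceivably do that, for example if Triton washed out cytoplasmic protein and left a rim. However, CaV1.1 carries the same tag through the same procedure at matched intensity and shows no rim, while your untransfected and secondary-only coverslips cover antibody background. An artefact would have to produce threefold enrichment for three loops and spare a similarly sized fourth, which is unlikely.

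The negative result deserves a small check, because cleavage of the CaV1.1 loop could separate FLAG from a functioning membrane anchor. Most of the tagged protein would have to be cleaved, with the fragment surviving well enough to give matched intensity. That is less likely than a real difference in affinity, and an anti-FLAG blot would reveal it.

The likeliest explanation is that the CaV1.2, CaV1.3 and CaV1.4 loops contain a plasma membrane targeting element that is absent or too weak in CaV1.1. Since these loops have no transmembrane segment, the best candidate is a cluster of basic residues, probably on an amphipathic helix, that binds acidic inner-leaflet lipids such as phosphoinositides. Binding to β subunits explains the pattern poorly, because all four loops carry that interaction site and you have not coexpressed one.

I would next align the loops and make reciprocal swaps of the candidate basic segment between CaV1.2 and CaV1.1, alongside a charge-neutralised CaV1.2 mutant. Replacing or neutralising the segment should bring CaV1.2 towards 1, while transplanting it should bring CaV1.1 to the edge. If so, acute phosphoinositide depletion in live cells expressing a fluorescent loop would test what it binds.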